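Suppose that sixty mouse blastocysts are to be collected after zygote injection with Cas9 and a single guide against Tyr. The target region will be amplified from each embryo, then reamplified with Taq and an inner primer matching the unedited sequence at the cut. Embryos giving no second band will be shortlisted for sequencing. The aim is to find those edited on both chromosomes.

A single guide mostly makes small indels, which can still amplify with a wild-type primer at the standard 1.5 mM MgCl₂. Biallelic mutants then appear to retain wild type. At mouse loci, 0.8–1.0 mM suppresses most indels near the cut. Hotter annealing can also suffice, but results differ between laboratories, so test both. Run an annealing gradient and a finely spaced 0.75–1.5 mM magnesium series on wild type, a sequenced one-base mutant and a 1% wild-type mixture. Screen the blastocysts under conditions that repeatedly blank the mutant while amplifying the mixture.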